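A quick glance at a fish survey suggests that spotters miss distant schools, since sightings dwindle away from the survey line. Yet the total number of schools can hold steady. Observers probably bundle distant ones into fewer, larger sightings. A tally depends on what gets treated as one thing, as well as on how much is there.

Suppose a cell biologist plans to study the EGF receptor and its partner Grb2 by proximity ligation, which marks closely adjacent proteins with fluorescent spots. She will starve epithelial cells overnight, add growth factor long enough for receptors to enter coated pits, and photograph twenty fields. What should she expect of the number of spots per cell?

Her targets, too, will be bunched beyond the observer's power to separate them, so several may score as one. Protein pairs are the schools, spots are the sightings, and the microscope does the bundling. The count might rise only slightly, making strong recruitment look feeble.

For her proteins this is only a possibility. With the calcium entry proteins STIM1 and Orai1, stimulation can give larger spots without more of them, perhaps through merging, while other laboratories find more spots. Nobody has established why.

Unlike a spotter, she cannot list the members of each sighting, but she can measure area and brightness as relative indices. She should record both alongside count in stimulated and unstimulated controls, holding amplification time and threshold constant, and select the most repeatable indicator before the main experiment.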